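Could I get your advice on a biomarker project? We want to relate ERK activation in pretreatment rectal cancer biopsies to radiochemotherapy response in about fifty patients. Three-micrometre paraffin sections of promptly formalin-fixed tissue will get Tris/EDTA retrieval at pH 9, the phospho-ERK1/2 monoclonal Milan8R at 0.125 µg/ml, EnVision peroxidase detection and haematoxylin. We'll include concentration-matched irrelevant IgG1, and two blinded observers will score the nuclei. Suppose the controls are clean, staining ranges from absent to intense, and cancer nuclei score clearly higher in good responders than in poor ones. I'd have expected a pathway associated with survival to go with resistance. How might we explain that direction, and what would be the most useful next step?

Before explaining the direction, it is worth asking whether the stain reflects activated ERK, since irrelevant IgG1 tests nonspecific binding but not phosphate dependence. To mislead you, the antibody would have to bind mainly unphosphorylated ERK or another nuclear target that itself tracks response. That is unlikely here. Milan8R is a monoclonal directed at the phosphorylated activation loop, and you are using it at a low concentration on promptly fixed tissue. Total ERK is also widely expressed, so binding to it should give fairly general staining, whereas yours ranges from absent to intense. I would read the scores as nuclear phospho-ERK.

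The direction is biologically reasonable, because ERK does more than promote survival. Nuclear ERK drives cell-cycle entry, and actively cycling cells tend to be more vulnerable to radiation and fluoropyrimidines. Strong, sustained ERK signalling can also increase replication stress and favour senescence or apoptosis after DNA damage. Conversely, tumours with little phospho-ERK may contain more quiescent cells that withstand treatment. Finally, your biopsy captures the state before therapy, which may differ from the protective ERK activation that irradiation can induce. These are candidate explanations, and the association alone cannot show that ERK causes sensitivity.

Ki-67 staining on adjacent sections would help test the proliferation explanation, but the main limit on usefulness is that the finding comes from about fifty patients, too few to settle a cutoff and adjust for several clinical factors.

I would therefore treat high nuclear phospho-ERK as a candidate marker of good response, plausibly reflecting a proliferative, treatment-sensitive state. The most useful next step is to fix the scoring method and cutoff now and test them in a larger independent cohort, asking whether they add predictive information beyond stage, Ki-67 and RAS/BRAF status.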